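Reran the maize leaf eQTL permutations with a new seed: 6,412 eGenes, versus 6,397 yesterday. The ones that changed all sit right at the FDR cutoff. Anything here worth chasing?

No, that is ordinary permutation noise. A difference of 15 eGenes is about 0.2% of the total, and genes at the FDR cutoff are exactly the ones that should flip when their empirical P values shift slightly.

Keep yesterday's run, or whichever you had designated as final, and record the seed, permutation count and software version. If a borderline gene later matters as a candidate, report its q value and effect size, since its evidence is essentially the same on either side of the line. You can carry on with the downstream analysis.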